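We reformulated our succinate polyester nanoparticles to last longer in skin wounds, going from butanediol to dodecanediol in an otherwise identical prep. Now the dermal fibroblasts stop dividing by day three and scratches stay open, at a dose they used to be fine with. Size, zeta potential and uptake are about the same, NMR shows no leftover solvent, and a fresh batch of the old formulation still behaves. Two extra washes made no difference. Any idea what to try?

I'd first suspect dodecanediol itself, or short oligomers of it, released as the particles degrade inside the cells. Butanediol is water soluble and fairly benign in culture, whereas a twelve-carbon diol partitions into membranes and could plausibly stall growth and migration. Leftover monomer and oligomers from the synthesis are a close second. They would stay in the particles through aqueous washes, and their NMR signals largely overlap the polymer's.

The quickest test is to dose fibroblasts with each free diol, from about 1 µM up to several times the amount your particle dose could release, as solubility allows, with matched DMSO. Alongside, test medium incubated with the new particles for three days and then spun clear. Read EdU, viability and scratch closure on days one and three. If dodecanediol reproduces the arrest and butanediol doesn't, you have a strong lead. Active conditioned medium points to something leaching out. A negative in either test doesn't clear the diol, since engulfed particles may concentrate it inside cells.

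Meanwhile, dissolve the polymer in dichloromethane, precipitate it twice into cold methanol, dry thoroughly and remake the particles. Compare GPC traces for loss of the low molecular weight tail. If that rescues the cells, it was residue and you only need the extra purification. If purified particles still arrest them, degradation is the likely source, and I'd change the diol.

If neither diol nor conditioned medium does anything, also consider the more persistent polymer accumulating in lysosomes, which similar initial uptake wouldn't reveal. Compare LysoTracker staining at day three, and try a lower dose or a short exposure. Slower succinate release would only explain losing a benefit, so it doesn't fit if these cells do worse than untreated ones.

As a fallback, try hexanediol or octanediol, screening both the free diols and the finished particles and choosing for tolerability before lifetime, or keep butanediol and raise the molecular weight to slow degradation. That last route keeps chemistry your fibroblasts already tolerate.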